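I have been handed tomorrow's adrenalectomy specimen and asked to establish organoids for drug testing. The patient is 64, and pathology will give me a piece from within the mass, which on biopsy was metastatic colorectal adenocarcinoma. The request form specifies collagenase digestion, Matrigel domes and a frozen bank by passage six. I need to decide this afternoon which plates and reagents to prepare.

Organoids appear in a dome when individual cells or small fragments keep dividing where the gel has trapped them. My yield therefore depends on whether the cells I want can do that.

The word adrenalectomy makes me pause. Normal adult adrenocortical cells have limited proliferative capacity and form organoids by coming together. In Matrigel they tend to grow adherently and are largely lost on passage. If I wanted those, I would use matrix-free suspension and finish by passage three.

But my sample is colorectal carcinoma. Lodging in the adrenal has not made it cortex, and its self-renewing epithelial cells are routinely grown in matrix. I will follow the form.

I will thaw Matrigel on ice overnight and warm ordinary culture plates. Tomorrow I will digest viable tumour to small clusters, embed them and add colorectal tumour medium with Y-27632. I will feed every two or three days, split as the domes fill, and confirm identity with CDX2 staining and the patient's known mutations before banking.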